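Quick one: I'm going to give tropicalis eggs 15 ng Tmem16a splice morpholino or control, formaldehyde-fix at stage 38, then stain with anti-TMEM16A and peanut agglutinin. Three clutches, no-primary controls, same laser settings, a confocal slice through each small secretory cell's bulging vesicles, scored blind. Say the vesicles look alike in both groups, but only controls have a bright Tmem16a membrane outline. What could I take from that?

My first question is whether a single slice could miss Tmem16a lying above or below it. In one cell it could, since an optical section is roughly a micron thick. But the bulging vesicles provide the same landmark in both groups, they look alike, and controls show that this plane captures the outline. To explain the difference, the plane or the protein would have to shift consistently in morphants across three clutches. That is much less likely than a splice morpholino reducing its target.

Could the outline be nonspecific? The no-primary controls address autofluorescence and secondary binding. Primary antibody sticking to mucus should affect both groups, since both retain their peanut agglutinin-positive vesicles.

I'd take this as good evidence that Tmem16a sits at the membrane around the bulging apical region of small secretory cells, that the antibody recognises it, and that the morpholino substantially depletes it through stage 38. The cells still develop and make glycoprotein-loaded vesicles, so normal Tmem16a levels appear unnecessary for that. Some protein could remain below detection, and similar-looking vesicles don't tell me whether secretion or the released mucus is normal.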